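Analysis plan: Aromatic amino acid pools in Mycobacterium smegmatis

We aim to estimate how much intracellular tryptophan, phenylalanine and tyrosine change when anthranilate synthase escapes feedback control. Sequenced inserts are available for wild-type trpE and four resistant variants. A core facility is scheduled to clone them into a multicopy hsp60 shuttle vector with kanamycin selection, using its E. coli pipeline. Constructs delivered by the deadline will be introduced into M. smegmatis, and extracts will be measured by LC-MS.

The comparison requires intact variants, so their construction will be moved out of the facility's pipeline. Because hsp60 is expressed in E. coli, that pipeline could lose active variants or deliver inactivated copies, making deregulation appear ineffective. We will not assume that rich medium or a missing partner subunit removes this risk. The evidence is slight, and both toxicity and applicability to our host are inferred, so small DH5α transformations will serve as a check.

Most of each directional variant ligation will be desalted and electroporated directly into M. smegmatis at 2.5 kV, 25 µF and 1,000 Ω in 0.2 cm cuvettes. Whole recoveries will be selected on 25 µg/mL kanamycin.

Clones will enter the analysis only after junction PCR, amplicon digestion and amplicon sequencing of the promoter and full insert. No variant plasmid will be rescued into E. coli.

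For each metabolite, we will report the biomass-normalized ratio of variant to wild-type construct in tryptophan-free medium, using independent transformants as replicates. Unrecovered alleles will be reported as missing.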